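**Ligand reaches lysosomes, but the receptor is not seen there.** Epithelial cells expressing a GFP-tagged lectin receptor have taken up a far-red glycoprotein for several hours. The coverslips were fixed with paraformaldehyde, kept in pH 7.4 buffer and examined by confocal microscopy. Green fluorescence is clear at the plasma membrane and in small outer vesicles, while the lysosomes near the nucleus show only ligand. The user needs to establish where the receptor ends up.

**Possible cause.** Recycling and digestion are tempting explanations, but intact GFP may be invisible. The fluorescent fraction of EGFP is approximately 1/(1 + 10^(6 − pH)), or 9% at pH 5. Fixed cells kept in neutral buffer can still conceal it. Retained acidity is a plausible reason, though the evidence is sparse and qualitative.

**Action.** Test whether permeabilization restores the signal.

1. Load fixable dextran for one hour, chase for six, and repeat the uptake with no-ligand and untransfected controls.
2. Fix duplicate coverslips in 4% paraformaldehyde for 15 minutes.
3. Expose one to saponin at 0.25 mg/mL in neutral PBS for 20 minutes at room temperature.
4. Image both in neutral buffer with matching settings, then compare GFP above background in dextran-positive structures.

**Interpretation.** Recovered fluorescence shows that the tag was delivered. Otherwise, proceed to anti-receptor staining and lysosomal protease inhibitors, because saponin cannot rescue digested GFP. Record a negative as "not detected" and specify the preparation. An unchanged receptor total on a blot does not exclude delivery.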